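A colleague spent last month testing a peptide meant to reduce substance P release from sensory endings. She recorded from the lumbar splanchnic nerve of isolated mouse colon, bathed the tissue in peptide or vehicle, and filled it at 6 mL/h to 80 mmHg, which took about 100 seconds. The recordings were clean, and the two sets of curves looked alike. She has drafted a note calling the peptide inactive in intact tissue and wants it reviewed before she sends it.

Repeat the experiment with prolonged, high-pressure distension before calling the peptide inactive. Firing during her short ramp has no detectable substance P component, so even an effective release inhibitor could match vehicle. A long ramp exposes a component worth roughly a third of the response.

She should add atropine and nifedipine (10 µM each) and record two stable, mild reference ramps to 40 mmHg at 1 mL/h. After pretreating separate colons with peptide, vehicle or 10 µM aprepitant, she should continue treatment through one ramp to 120 mmHg at the same rate, aiming for about 10 minutes. Firing at each pressure is expressed as 100 × (firing − resting firing) / (peak increase in the second reference ramp). She can then compare curves and areas, checking that compliance is unchanged.

The evidence for this approach is limited, and the pressure exceeds the physiological range. Aprepitant, an NK1 receptor antagonist, provides her own check. Unless it lowers firing, another negative result will say nothing about her peptide.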